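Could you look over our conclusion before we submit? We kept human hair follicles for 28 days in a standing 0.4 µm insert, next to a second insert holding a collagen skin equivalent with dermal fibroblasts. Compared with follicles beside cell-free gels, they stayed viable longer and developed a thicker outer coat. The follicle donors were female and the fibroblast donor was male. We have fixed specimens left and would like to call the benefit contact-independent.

Verify separation first. Fibroblasts can reach a neighboring insert within about three weeks despite 0.4 µm membranes, coating healthy specimens with cells and matrix. The evidence is qualitative and results differ between labs, so check your own follicles.

Run Y-chromosome FISH on sections that include the coat, with skin equivalent as the positive control and unexposed follicles as the negative. Report the fraction of wells containing male cells on the follicles, and compare the benefit with and without those wells. Until separation is verified, write that co-culture improved viability and contact was not excluded.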